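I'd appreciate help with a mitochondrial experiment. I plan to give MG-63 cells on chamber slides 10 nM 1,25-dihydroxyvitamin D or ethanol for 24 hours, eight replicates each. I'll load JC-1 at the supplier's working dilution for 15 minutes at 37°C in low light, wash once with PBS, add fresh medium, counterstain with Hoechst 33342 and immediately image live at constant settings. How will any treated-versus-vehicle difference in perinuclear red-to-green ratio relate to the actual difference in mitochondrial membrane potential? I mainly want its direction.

JC-1 is a membrane-permeant cation that accumulates in mitochondria as the matrix becomes more negative. Dilute dye fluoresces green, while concentrated dye forms red aggregates. Depolarization therefore lowers the red-to-green ratio, and taking a ratio removes much of the dependence on how many mitochondria occupy the measured region.

One concern is whether the dye will respond under these conditions. Severe underloading could prevent aggregates from forming, while heavy overloading could blunt their response. However, 15 minutes at 37°C at the recommended dilution is normally adequate for an adherent monolayer, and one brief wash followed by immediate live imaging allows little time for dye loss. Hoechst is spectrally separable with ordinary settings. Incomplete equilibration shared by both groups would mainly compress a difference, and nothing here suggests that it would erase or reverse one.

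A second possibility is that vitamin D changes cell shape or dye efflux independently of mitochondrial potential. To reverse the result, that change would have to oppose and outweigh the steep dependence of dye accumulation on voltage, roughly 45 percent more dye for an extra 10 mV at equilibrium. It could matter for a marginal shift, but there is no particular reason to expect it to dominate in these cells when the same perinuclear region is measured in both groups.

The difference in ratio should therefore follow the direction of the real difference in perinuclear mitochondrial potential. A lower background-subtracted ratio in treated cells indicates depolarization relative to vehicle, and a higher ratio indicates hyperpolarization. The relationship is nonlinear, so a 30 percent fall in ratio does not mean a 30 percent fall in voltage. A well treated with the uncoupler FCCP would show the available response range and help interpret a null result, but the plan is suitable for determining direction.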